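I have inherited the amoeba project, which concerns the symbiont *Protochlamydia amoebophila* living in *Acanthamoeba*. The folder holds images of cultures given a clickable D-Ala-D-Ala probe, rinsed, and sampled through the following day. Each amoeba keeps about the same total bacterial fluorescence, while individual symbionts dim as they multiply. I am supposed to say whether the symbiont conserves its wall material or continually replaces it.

Above all, I need a chase in which incorporation has demonstrably stopped. Probe left inside after rinsing could be replacing label as fast as it leaves, and my images would look just the same. Excess unlabeled dipeptide might not prevent that.

I'll try MP265, starting at 125 µM, and check that it abolishes labeling when added with the probe. If it doesn't, I need another fast, reversible blocker. Neither β-lactams nor D-cycloserine will do, since both allow incorporation.

Then I'll compare inhibitor, vehicle and excess D-Ala-D-Ala at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Fitting blocked, background-subtracted totals per amoeba to A·exp(−kt) + C gives me a half-life during arrest of ln(2)/k. I'll also lift the block after an hour and look 30 and 60 minutes later. Signal returning without fresh probe would reveal a reservoir. A counterstain, a viability assay and a second inhibitor will guard against drug damage.

The evidence for rapid turnover comes from *Chlamydia*'s narrow ring, and my symbiont has a sacculus. If blocked and ordinary chases agree, the existing images are adequate.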